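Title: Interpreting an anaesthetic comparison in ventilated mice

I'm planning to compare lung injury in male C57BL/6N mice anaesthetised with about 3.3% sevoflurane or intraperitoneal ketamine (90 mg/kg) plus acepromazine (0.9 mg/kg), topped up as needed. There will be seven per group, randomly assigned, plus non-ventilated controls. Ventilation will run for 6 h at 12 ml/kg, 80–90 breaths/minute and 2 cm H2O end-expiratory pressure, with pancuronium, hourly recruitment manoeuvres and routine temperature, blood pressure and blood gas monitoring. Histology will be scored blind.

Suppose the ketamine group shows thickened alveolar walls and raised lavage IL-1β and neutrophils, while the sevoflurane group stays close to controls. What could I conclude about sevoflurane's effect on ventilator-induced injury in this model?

Ventilation settings borrowed from larger animals assume similar respiratory mechanics, so I first considered whether yours suit a mouse. Mice have very compliant chest walls and readily develop atelectasis, but your end-expiratory pressure and hourly recruitment address that. Your settings deliver roughly 1 ml/g/minute, which is reasonable, and six hours at 12 ml/kg can plausibly cause modest inflammation. Injury in the ketamine group would show that the challenge was sufficient.

The comparison also assumes that both regimens give comparable support. Pancuronium hides withdrawal reflexes, and intermittent injections give less steady anaesthesia than vapour, so ketamine mice could be periodically light or hypotensive. To explain both the histology and the lavage findings, though, the disturbance would probably need to be substantial or sustained, and your pressure and blood gas records should reveal that. Paralysis also prevents differences in breathing effort, and 3.3% sevoflurane is a reasonable anaesthetic concentration for mice. With the same inspired oxygen and fluid support, I wouldn't expect this to explain the result.

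Finally, ketamine/acepromazine is an active comparator, so it could in principle worsen injury. That is unlikely to account for the gap, since ketamine is generally neutral or anti-inflammatory in this respect.

Provided the monitored physiology is comparable, you could conclude that sevoflurane attenuates ventilator-induced histological injury and inflammation relative to ketamine/acepromazine in this six-hour model. Base that on the direct comparison between ventilated groups. Staying close to controls would suggest strong protection, although it wouldn't establish complete prevention or identify the mechanism.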